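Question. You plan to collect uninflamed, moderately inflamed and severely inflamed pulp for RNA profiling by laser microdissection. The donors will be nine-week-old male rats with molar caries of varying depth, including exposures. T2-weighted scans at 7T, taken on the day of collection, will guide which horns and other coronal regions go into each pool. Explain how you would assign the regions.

Model answer. The samples are being sorted by a proxy, so every later comparison inherits its errors. If the proxy is also positive in normal tissue, the disease pool is diluted, and ordinary regional differences pass for effects of disease.

Sorting by brightness would do this, because sound horns in young rats are almost always bright without inflammatory cells, possibly as a reaction to cusp wear. Normal horn transcripts could be reported as early pulpitis markers. It also happens that the most inflamed pulp is dark, so it might end up among the controls.

I would stage the lesions by micro-CT and assign regions by their pattern across adjacent slices. Uninflamed samples would come from matching sites in sound teeth of the same age, bright horns included. A bright horn under moderate caries looks no different, and would stay unassigned without histology. Brightness spreading beyond the horn would nominate tissue for the middle pool, since inflammation advances in area without a detectable increase in peak intensity. Focal dark zones around exposures would supply the severe pool. Before pooling, I would confirm each assignment by staining a neighboring section for CD43 and CD68.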